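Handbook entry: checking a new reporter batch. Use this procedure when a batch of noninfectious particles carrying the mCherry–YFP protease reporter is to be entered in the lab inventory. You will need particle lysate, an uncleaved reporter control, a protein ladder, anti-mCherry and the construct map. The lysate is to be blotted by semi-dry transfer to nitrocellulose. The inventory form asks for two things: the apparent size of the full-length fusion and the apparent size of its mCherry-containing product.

1. Run the ladder on the same gel as the lysate and the uncleaved control. Both entries on the form come from band position, so a well-resolved ladder matters more than anything else here.

2. Calculate the expected masses of the fusion and the mCherry fragment from the construct map. Include any anchoring protein and linker residues, because they contribute to the size of whichever species carries them.

3. Transfer, block and probe with anti-mCherry as usual. One antibody is enough, since both species of interest contain mCherry.

4. Take an exposure that shows the fusion sharply, and a longer one if needed to locate the product. Expect that the product may be faint. In particle lysates, these reporters give a several-fold lower cleaved fraction with anti-mCherry than with anti-GFP, and transfer-free imaging of mCherry release fits the higher estimate better. That matters when intensities are used to say how much reporter is cut, in which case you would probe the YFP half and consult a transfer-free assay. This form asks only for sizes, and a band's position does not depend on the two species giving equal signal per molecule.

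5. Align the image with the ladder and estimate each apparent mass from the neighbouring markers. Use the centre of each band, so that strong and weak bands are measured in the same way.

6. Compare the lysate with the control. The upper band should line up with the uncleaved reporter, which identifies it as the fusion, and the product should run near its calculated mass.

7. Write down both sizes and attach the image. Leave out remarks on cleavage efficiency, which this check does not measure. If the bands run where expected, enter the batch as having passed on the anti-mCherry blot alone.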